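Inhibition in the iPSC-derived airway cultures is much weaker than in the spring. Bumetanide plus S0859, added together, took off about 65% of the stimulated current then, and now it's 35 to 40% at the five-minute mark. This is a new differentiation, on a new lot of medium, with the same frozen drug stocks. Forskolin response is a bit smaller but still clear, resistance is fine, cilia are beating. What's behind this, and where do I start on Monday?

My best bet is the new differentiation. A thicker layer can slow basolateral drug access, so five minutes underestimates inhibition, or the cells may depend less on the two transporters. Aged stocks come next.

On Monday, overlay the spring and current traces, normalised to the pre-addition current. If the new ones are still falling at five minutes, read at plateau instead. Do the same if there's an early bump, since S0859 can briefly raise current in primary human bronchial cultures and might in yours. Then compare old and fresh stocks on sister inserts, adding the drugs sequentially for 15 to 20 minutes each, alongside a vehicle control, and finish with CFTRinh-172.

If fresh drugs restore inhibition, replace the stocks. If both plateau low, suspect the cultures, especially if much current also survives CFTRinh-172. In that case, split the next differentiation between medium lots and test at the same age as in spring.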